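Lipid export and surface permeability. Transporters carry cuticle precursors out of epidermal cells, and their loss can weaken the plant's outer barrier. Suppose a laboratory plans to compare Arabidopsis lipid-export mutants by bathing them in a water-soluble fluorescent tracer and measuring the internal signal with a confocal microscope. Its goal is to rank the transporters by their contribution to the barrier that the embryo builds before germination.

Most workers would begin with etiolated seedlings, which are plentiful and easy to mount. However precise the imaging, it then measures a surface that has been through germination. With toluidine blue, at least one Arabidopsis cutin-biosynthesis mutant is leaky as a seedling yet resembles wild type as a fully expanded, immature embryo. Export mutants and fluorescent tracers need their own comparison of the two stages.

Mark flowers at anthesis and dissect uninjured embryos once they are fully expanded but before they mature. Match stages across genotypes, because wild-type toluidine blue uptake begins its noticeable decline at mid torpedo and goes on declining. Process wild type and leaky ale1-4 in every session, and confirm that the tracer distinguishes them. Hold exposure, rinsing and microscope settings constant, use tracer-free embryos to measure autofluorescence, and image about 30 embryos per line.

Where only seedlings show excess signal, incubate fresh embryos for longer alongside wild type. Rank the transporters by the embryo measurements, and list mutants that still show no difference separately, as having leakage detectable only later.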